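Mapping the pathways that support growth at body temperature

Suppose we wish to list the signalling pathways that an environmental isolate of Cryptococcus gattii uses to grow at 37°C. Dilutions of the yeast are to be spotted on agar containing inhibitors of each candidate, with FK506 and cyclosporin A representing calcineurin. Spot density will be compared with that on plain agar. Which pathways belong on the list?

Growth on an inhibitor can understate the need for its target. In at least one tolerant C. gattii strain, calcineurin deletion impairs growth on agar at 37°C more than FK506 does, with a less distinct gap for cyclosporin A. If both drugs act weakly, therefore, compare two independent catalytic subunit deletion mutants with their parent at 24°C and 37°C. Use agar and shaken broth, because that strain's mutants outperform those of sensitive strains on agar but lose this advantage in broth. List calcineurin if both mutants show a defect specific to 37°C, naming the setting in which it appears.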